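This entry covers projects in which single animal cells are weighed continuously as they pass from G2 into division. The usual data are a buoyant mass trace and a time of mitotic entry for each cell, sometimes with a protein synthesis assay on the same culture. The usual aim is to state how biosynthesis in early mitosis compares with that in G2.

1. Weigh cells every minute in vehicle or 10 µM EIPA, added one to four hours before mitosis and maintained. EIPA inhibits mitotic swelling, whose accompanying solutes can steepen the trace even when translation also rises.
2. Adjust the dose until volume or density shows suppressed swelling with G2 growth intact, because incomplete inhibition or general toxicity would mislead. Validate entry times independently if your marker relies on swelling.
3. Fit the final 30 minutes of G2 and first 15 of mitosis, dividing each slope by mean mass. Use sliding 4–10 minute fits to keep out the slowdown approaching metaphase.
4. Take each cell's mitotic-to-G2 ratio. The inhibited ratio better reflects net biosynthesis, and the vehicle mean minus the inhibited mean estimates swelling's contribution.
5. Give ten-minute O-propargyl-puromycin pulses in both conditions, normalising prophase to G2 within each sample. If EIPA lowers translation, the contributions cannot be separated. Avoid mitotic arrest, which suppresses growth.
6. Repeat for each new stock, because the effect varies, the evidence is limited, and EIPA also alters pH and macropinocytosis.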